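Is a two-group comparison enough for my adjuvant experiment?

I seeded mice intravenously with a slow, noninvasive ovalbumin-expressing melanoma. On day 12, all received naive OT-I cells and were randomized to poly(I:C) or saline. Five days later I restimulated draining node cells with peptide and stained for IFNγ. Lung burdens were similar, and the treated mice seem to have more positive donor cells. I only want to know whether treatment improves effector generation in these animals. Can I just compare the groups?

Yes. Calculate the percentage and number of IFNγ-positive donor cells for each mouse, setting gates with unstimulated samples. Compare the arms with Welch's t test, log-transforming counts if they are skewed, and report the effect with a confidence interval. The mouse is your unit of replication.

The design that causes trouble uses a transfer one day after tumor injection to represent what the tumor does. That response is unusually good, probably because dying injected cells act as an adjuvant. Once lung nodules settle, naive cells still recognize antigen in uninvaded nodes but mostly stop short of making IFNγ, whether or not the tumor is growing. An early-versus-late comparison can therefore make a fading injection effect look like disease progression.

All your transfers were on day 12. Both arms are equally far past that window, and saline gives you the appropriate established-tumor baseline. You don't need extra transfer dates or another tumor line.

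Labs don't all find that baseline to be poor, so check your own saline values before describing the effect as rescuing a defect.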